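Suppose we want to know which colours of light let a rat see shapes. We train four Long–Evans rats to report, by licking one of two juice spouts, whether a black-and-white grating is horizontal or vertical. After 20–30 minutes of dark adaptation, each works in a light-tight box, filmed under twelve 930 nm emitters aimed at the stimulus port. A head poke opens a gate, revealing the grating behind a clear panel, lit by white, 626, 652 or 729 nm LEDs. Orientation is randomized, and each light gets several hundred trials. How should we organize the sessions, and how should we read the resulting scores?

Rat rods and green-sensitive cones peak near 500–510 nm, and their sensitivity falls steeply but continuously towards the red. Dark-adapted animals can therefore use sufficiently bright red light.

The camera lighting could inflate scores if it revealed the grating. However, sensitivity at 930 nm is, roughly, at least five orders of magnitude below that at 729 nm. Twelve ordinary emitters are very unlikely to close that gap, so they can stay on.

A more relevant concern is that white trials would light-adapt the rats and depress subsequent far-red performance. Recovery takes minutes or longer, so the lights should be tested separately.

Train to stable performance under white light, then use one light per session, in counterbalanced order, with dark adaptation each time. Include infrared-only sessions, which should give 50% and also check for nonvisual cues. Score each rat separately; with 300 trials, about 56% exceeds chance. Expect performance near the white-light level at 626 and 652 nm, and probably above chance at 729 nm with bright LEDs. Such scores show real form vision under that lamp at that intensity, without implying hue discrimination. Report irradiance and spectrum, since each LED's shorter-wavelength tail contributes disproportionately.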